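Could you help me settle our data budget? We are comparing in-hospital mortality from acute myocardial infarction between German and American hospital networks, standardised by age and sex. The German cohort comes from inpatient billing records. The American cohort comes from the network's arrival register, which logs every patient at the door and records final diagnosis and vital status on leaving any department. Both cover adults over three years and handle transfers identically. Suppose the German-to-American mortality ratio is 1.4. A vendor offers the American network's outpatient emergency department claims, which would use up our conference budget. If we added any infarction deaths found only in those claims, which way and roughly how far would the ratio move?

The purchase matters only if those claims contain deaths that your American cohort lacks. In the United States, a patient who dies in the emergency department before admission is commonly billed as an outpatient. A cohort built from inpatient claims would miss such deaths, flattering American mortality and inflating your ratio. Your cohort, however, starts at the door and records vital status on leaving any department. Those patients are already counted, however they were later billed.

That leaves narrower routes to an unrecorded death. Someone who arrives in cardiac arrest might be labelled as an arrest in the register and an infarction on the claim. This could add a few cases, but both records derive from the same clinical encounter, and the register holds the final diagnosis, so a large discrepancy is unlikely. Deaths after discharge fall outside your outcome. Transfers are handled identically, and standardisation already addresses differences in age and sex.

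The arithmetic shows how little such stragglers could do. Adding American deaths can only lower the ratio. An increase of 1% would take it to about 1.39, and even 3% would leave it near 1.36. Erasing the gap would require at least 40% more deaths, which is not credible for a register that logs every arrival. Any early deaths missing from German billing would tend to make 1.4 an underestimate, and American claims could not recover them. Nor would those claims explain whether the gap reflects care, case severity or length of stay.

Expect the ratio to stay at about 1.4, with at most a downward shift of a few hundredths. I am confident of this because the arrival register already captures emergency department deaths. Decline the vendor's offer and keep the conference budget.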